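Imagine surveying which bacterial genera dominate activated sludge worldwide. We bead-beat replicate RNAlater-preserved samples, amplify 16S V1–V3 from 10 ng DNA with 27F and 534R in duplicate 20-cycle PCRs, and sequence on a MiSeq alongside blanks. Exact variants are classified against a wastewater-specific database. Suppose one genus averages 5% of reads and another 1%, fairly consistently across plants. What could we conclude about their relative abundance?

The observed ratio is five to one in reads. Converting it to cells requires that both genera yield similar numbers of reads per cell, and any difference intrinsic to a genus would recur at every plant. Consistency therefore cannot establish accuracy.

The first concern is DNA recovery. RNAlater is concentrated salt that precipitates proteins and can make flocs harder to disrupt, while also making cells harder to pellet, so discarding the liquid can lose some selectively. Most sludge biomass sits in readily pelleted flocs, making that loss probably modest. Bead-beating matters more, since tough Gram-positive cells and dense microcolonies lyse less readily than other cells. Thorough beating narrows this gap, but a roughly twofold difference remains plausible. Reagent contamination is unlikely to supply percent-level signals with 10 ng of template and clean blanks.

The second concern is amplification. Twenty cycles and duplicate reactions limit drift and chimeras, but do not repair mismatches to 27F or 534R, which can suppress particular genera severalfold. V1–V3 length also varies, so longer products may be lost preferentially during quality filtering and read merging. The specialised database improves naming without restoring these reads.

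The third concern is 16S copy number, which ranges from one to more than ten per genome. A genus with five copies would give five times the reads of an equally numerous genus with one. Such differences occur among sludge bacteria, so this alone could erase the gap, and combined with extraction or primer bias could reverse it.

The supported conclusion is that both genera are consistently present and that the first contributes about five times as many amplicons under this protocol. It is the better bet for being more numerous, but neither a fivefold difference in cells nor the ranking is established. That requires checking copy numbers and primer matches, then comparing with single-copy metagenomic markers for genome abundance or quantitative FISH for biovolume.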